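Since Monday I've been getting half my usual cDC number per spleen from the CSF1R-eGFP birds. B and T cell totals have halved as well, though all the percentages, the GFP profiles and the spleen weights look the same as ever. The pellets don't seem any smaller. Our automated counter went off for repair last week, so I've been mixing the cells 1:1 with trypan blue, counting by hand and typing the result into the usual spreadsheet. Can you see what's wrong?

You're almost certainly missing the twofold correction for the trypan blue. Many automated counters assume a 1:1 mix and correct for it before showing the result, so your spreadsheet probably expects an already corrected concentration. That would halve every population while leaving percentages, spleen weights and pellets unchanged, and the timing fits.

Check one of Monday's entries against your raw tally. On a standard haemocytometer, cells per ml equals the mean count per large 1 mm square, times 10,000, times 2 for the trypan blue, times any earlier dilution. An average of 100 cells should therefore go in as 2 million per ml, assuming no other dilution. Look at the spreadsheet formula too, so that you don't correct twice.

If the factor is already there, check that you're counting whole large squares and dividing by the number you actually counted. Then compare one suspension with counting beads or a borrowed counter, since automated counters can include nucleated chicken red cells that you skip by eye.

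If the factor was missing, double the affected totals and note the correction. Those spleens don't need repeating, but anything plated or stained by cell number since Monday received twice the intended cells, so flag those experiments. Adding a dilution column to the spreadsheet will stop it happening again.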